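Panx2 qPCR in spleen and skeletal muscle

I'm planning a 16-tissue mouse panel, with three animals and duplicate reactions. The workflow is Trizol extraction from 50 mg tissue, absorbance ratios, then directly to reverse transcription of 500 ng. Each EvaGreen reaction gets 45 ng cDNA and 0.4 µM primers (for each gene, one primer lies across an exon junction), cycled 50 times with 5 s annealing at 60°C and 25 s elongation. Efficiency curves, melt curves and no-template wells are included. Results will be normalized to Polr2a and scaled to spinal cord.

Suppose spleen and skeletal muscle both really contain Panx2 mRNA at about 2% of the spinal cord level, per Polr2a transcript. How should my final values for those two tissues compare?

Your final value is the Panx2-to-Polr2a ratio in each tissue divided by the same ratio in spinal cord. Differences in RNA yield and overall reverse transcription efficiency largely cancel, and because the assumed 2% is already expressed per Polr2a transcript, differences in Polr2a expression between tissues introduce no further distortion.

Trizol preparations can carry genomic DNA, and there is no DNase step. Spleen is densely packed with nuclei and could carry more than muscle, so might it read falsely high? That would require the primers to amplify the genomic sequence. For each gene, however, one primer crosses an exon junction, and its binding site is interrupted by an intron in genomic DNA. A partial match should prime poorly with only 5 seconds of annealing at 60°C, and an intron-containing product would generally be longer and melt differently. Carried-over DNA should therefore contribute little in either tissue.

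At close to 100% efficiency, a fiftyfold lower level delays Panx2 by about 5.6 cycles relative to spinal cord after normalization. With 45 ng of cDNA, that should remain within the measurable range. Running 50 cycles does not change where a real product crosses the threshold, and the melt curves and no-template wells will identify late primer artifacts.

Spleen and skeletal muscle should come out about equal, each near 0.02 with spinal cord set to 1, apart from ordinary variation among the three animals.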